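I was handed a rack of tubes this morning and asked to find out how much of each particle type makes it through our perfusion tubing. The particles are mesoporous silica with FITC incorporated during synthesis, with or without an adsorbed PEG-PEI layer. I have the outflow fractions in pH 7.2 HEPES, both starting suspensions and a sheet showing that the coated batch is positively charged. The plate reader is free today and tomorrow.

That charge tempts me to expect brighter fluorescein, but PEG-PEI can leave it about 5 to 20 times weaker. With one shared curve, I would blame the tubing for the missing signal. Support for those figures is slim, so today I'll measure (coated − blank)/(bare − blank) at matched silica concentration and gain.

I also need two sets of standards in HEPES, one from each starting suspension. Standards, blanks and fractions will rock overnight in 1 M NaOH to free the dye. Tomorrow I'll excite at 490 nm, collect at 520 nm and divide each net reading by the appropriate slope.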